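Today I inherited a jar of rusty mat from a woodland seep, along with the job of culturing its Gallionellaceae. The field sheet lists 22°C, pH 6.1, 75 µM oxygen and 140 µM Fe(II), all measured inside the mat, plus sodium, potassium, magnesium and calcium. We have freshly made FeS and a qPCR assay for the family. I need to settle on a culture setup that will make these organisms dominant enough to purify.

What matters is where the cells end up. In liquid, their oxides drag them down, and FeS underneath would leave them almost without oxygen. So I will pour plain agarose, then set the FeS plug aslant on one side, keeping a bare shelf. My liquid medium will mirror the seep's major ions, with air overhead initially. In cell-free tubes, I will tune liquid depth or plug size until the shelf reads near 75 µM oxygen and 140 µM Fe(II). This design has had limited testing, so I will check which seep lineages actually grow.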